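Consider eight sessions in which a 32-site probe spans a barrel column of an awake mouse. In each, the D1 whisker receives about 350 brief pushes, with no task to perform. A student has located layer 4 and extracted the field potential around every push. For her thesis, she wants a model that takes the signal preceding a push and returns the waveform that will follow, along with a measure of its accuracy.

With so many sites available, it is tempting to compute the standard 1–5 Hz synchronization ratio everywhere and combine the results. Additional channels generally contribute nothing, however, and current source density predictors can do worse. The improvement comes from adjusting the ratio's band, which can raise variance explained by about half. The standard band reflects anesthetized cortex, whereas quiet and active waking differ up to about 20 Hz.

Work on the layer 4 channel, one session at a time.

1. Set aside 30% of trials.
2. Reduce the first 25 ms of each response, less its onset voltage, to two principal component weights.
3. Define level as the mean of the final 10 prestimulus milliseconds minus the mean from 1000 to 200 ms before onset.
4. Using the preceding two seconds, divide power in each candidate band by 1–50 Hz power. Include several lower bounds from 1 Hz and upper bounds from 5 to at least 40 Hz. Stopping at 10 Hz usually misses the optimum.
5. Regress the weights on level and ratio, choosing the band by five-fold cross-validation.
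6. On the set-aside trials, report 1 − (summed squared error / summed squared deviation from the mean response) for both the chosen band and 1–5 Hz, naming each.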